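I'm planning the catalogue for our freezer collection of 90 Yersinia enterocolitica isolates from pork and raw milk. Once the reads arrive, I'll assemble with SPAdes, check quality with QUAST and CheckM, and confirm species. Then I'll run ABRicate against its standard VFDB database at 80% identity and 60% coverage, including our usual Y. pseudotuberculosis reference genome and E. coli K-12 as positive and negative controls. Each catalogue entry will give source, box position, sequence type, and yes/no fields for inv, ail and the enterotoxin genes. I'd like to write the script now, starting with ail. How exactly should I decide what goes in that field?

The easy rule is to write yes whenever ABRicate reports ail, but I need to know what a missing hit would mean. The gene is chromosomal, so plasmid loss during culture won't remove it. It is only about 540 bases long, so a good assembly should rarely split it. Many food isolates are biotype 1A and usually lack ail, which means a column of negatives would look believable even if the search had failed.

Could it fail? ABRicate compares nucleotides, and its standard VFDB set holds few representatives of each gene. The Y. enterocolitica Ail protein is only roughly 70% identical to its counterpart in Y. pestis and Y. pseudotuberculosis, so I wouldn't expect the genes to match reliably at 80%. If the database entry comes from that pair, the positive control would pass while true carriers were missed. I'm not sure which entry the installed version holds, but I am fairly confident this control cannot validate the field.

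A hit needs interpreting too. Sixty percent coverage admits fragments, and some biotype 1A strains carry ail variants, so the field should mean gene presence without implying pathogenicity.

I would therefore fill it from a small custom ABRicate database of Y. enterocolitica ail sequences, covering strain 8081, a bioserotype 4/O:3 strain and a biotype 1A variant. Write yes for at least 80% identity over at least 90% of the gene, storing the accession, identity and coverage. Write no when an assembly passes quality and species checks and has no hit at the original thresholds. Leave hits with 60% to under 90% coverage pending until inspected for a contig break or truncation. Before the reads arrive, test the script on a public ail-positive Y. enterocolitica genome that wasn't used to build the database, requiring yes there and no for K-12.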